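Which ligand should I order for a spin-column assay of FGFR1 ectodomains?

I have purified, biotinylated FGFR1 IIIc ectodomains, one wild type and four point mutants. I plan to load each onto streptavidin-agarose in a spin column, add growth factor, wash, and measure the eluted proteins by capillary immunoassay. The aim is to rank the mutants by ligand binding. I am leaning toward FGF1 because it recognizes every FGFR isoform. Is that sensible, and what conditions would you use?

Order FGF2. Recombinant FGF1 can bind strongly to streptavidin-agarose itself, and your columns contain that resin. FGF2 is more basic, so you might expect it to be stickier, but charge predicts this background poorly.

Denaturing elution releases ligand from resin and receptor together, and your instrument cannot distinguish the two. If background equals the specific wild-type signal, a dead mutant will look half active. Once background dominates, subtraction is unreliable too.

I would proceed as follows:

1. Equilibrate equal resin volumes and load equal amounts of each ectodomain for one hour at 4°C. Give one column buffer alone.
2. Wash with 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.1% Nonidet P-40, then with PBS.
3. Add 5 µg FGF2 to every column, including the empty one. Cap and mix for one hour at 4°C. You need not add heparin.
4. Wash with the same Tris buffer containing 0.3% Nonidet P-40, then with PBS.
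5. Elute by heating the resin in an SDS sample buffer that your instrument accepts, and measure FGF2 and ectodomain.
6. Confirm that the empty column retains far less ligand than the wild-type column. Adjust resin volume and wash number before ranking anything.
7. Calculate binding as (ligand from the receptor column − ligand from the empty column) / captured ectodomain. Biotinylated protein may elute incompletely, so estimate capture from input minus unbound protein.
8. Repeat with less ligand before calling any two variants equal. In 500 µL, this dose is about 600 nM and could saturate both.

These conditions come from limited work with lysates, so validate them in your columns. The FGF1 background was reported for Thermo resin, remains unexplained, and may differ with other supports, blocking or lower doses. If you later need FGF1, screen supports and blockers with ligand alone first.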